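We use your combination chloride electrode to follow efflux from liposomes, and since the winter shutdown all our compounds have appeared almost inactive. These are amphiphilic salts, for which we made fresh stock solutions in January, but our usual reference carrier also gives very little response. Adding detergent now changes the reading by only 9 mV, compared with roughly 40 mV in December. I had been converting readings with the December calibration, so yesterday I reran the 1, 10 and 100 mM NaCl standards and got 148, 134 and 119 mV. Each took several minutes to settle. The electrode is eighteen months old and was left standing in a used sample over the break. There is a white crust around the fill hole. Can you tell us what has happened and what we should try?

The electrode has lost most of its response, and your compounds are probably fine. Your standards give about 14.5 mV per decade instead of the expected 56 to 59. That quarter slope would turn a 40 mV detergent step into about 10 mV, almost exactly what you see.

Standing in used sample has most likely coated the membrane with lipid and detergent, and may have clogged the reference junction. The crust is probably dried filling solution, which can block the vent.

Dissolve the crust with warm deionised water, drain and rinse the reference chamber, and refill with the solution specified in the manual. Leave the fill hole open during use and check that the junction flows. If the sensor is a solid pellet, polish it gently with a polishing strip. If it is a polymer membrane, only rinse it. Soak in 10 mM NaCl for a couple of hours.

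Recalibrate with fresh standards at constant ionic strength, looking for at least 54 mV per decade and settling within about a minute. Then run your reference carrier before the January stocks. If two cleanings fail, replace the electrode or its sensing module.

Repeat the measurements made since the shutdown, as the response was too slow to rescue by recalculation. From now on, calibrate daily, rinse well after detergent, and store as the manual directs.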